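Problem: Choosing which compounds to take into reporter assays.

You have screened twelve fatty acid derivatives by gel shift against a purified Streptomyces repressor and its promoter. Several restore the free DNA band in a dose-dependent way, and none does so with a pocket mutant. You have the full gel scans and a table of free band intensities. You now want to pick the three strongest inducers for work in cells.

The usual ranking uses free DNA recovered, but a compound can score well by preventing protein-DNA precipitation while barely changing affinity. The mutant cannot exclude this, because both effects need the pocket.

Quantify free DNA, discrete complex, smear and wells separately, dividing each by the DNA-only lane's total. If free DNA rises while complex holds steady and well or missing signal falls, suspect solubilization. Spin out precipitate, check how much protein remains, and titrate in solution. Rank by Kd with compound divided by Kd without, counting only increases clearly beyond replicate uncertainty and a nonbinding analogue's effect.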